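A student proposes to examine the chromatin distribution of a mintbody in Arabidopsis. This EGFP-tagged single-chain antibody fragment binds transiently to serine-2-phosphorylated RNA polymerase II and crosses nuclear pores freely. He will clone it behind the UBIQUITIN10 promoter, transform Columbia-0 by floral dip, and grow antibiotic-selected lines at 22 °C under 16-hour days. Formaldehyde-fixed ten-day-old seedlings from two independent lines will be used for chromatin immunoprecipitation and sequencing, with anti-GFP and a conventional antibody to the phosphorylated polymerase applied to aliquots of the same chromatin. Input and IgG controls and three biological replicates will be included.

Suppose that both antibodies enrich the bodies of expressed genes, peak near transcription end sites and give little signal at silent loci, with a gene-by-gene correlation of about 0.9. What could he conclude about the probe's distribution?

Let's start with what the probe does besides reporting. UBIQUITIN10 keeps it expressed, so it could obstruct factors that bind the phosphorylated polymerase and disturb growth. But binding is transient and each polymerase tail carries many repeats, so serious interference would need sustained, heavy occupancy. With the expected Ser2P pattern in two independent lines, that looks unlikely, and we can easily compare their growth with Columbia-0.

Next, formaldehyde could trap free EGFP-tagged probe on accessible chromatin, while beads and antibodies add some stickiness. Could that mimic our result? We would expect such background to favour open promoters, whereas we see gene bodies and end-site peaks. Input and IgG cover fragmentation bias and bead carryover. Shared dependence on expression could raise the correlation, but it would hardly produce the matching shape within genes.

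We can therefore conclude that the chromatin-bound mintbody closely follows Ser2-phosphorylated polymerase II, occupying expressed gene bodies, peaking near their ends and largely avoiding silent loci. That supports its use as a faithful reporter in these seedlings. The map is a population average of bound probe at fixation, so it does not measure the free fraction or how long each molecule stays bound.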